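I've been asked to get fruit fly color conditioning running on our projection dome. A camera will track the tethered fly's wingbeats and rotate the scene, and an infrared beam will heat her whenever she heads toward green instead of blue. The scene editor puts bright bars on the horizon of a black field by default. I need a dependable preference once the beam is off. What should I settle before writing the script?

Bar height comes first. With backlit prints on black, eye-level colors leave almost no memory, while colors about 20° higher work best. Watching training won't warn me, since flies dodge the heat even with low bars. An upturned head spoils good placement too, so I'll level every head. Our dome could have a different best height, which means I need to compare. I'll interleave flies with identical bars at 0° and +20°, score them with the beam off, and make the better height our default once it works in fresh flies.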